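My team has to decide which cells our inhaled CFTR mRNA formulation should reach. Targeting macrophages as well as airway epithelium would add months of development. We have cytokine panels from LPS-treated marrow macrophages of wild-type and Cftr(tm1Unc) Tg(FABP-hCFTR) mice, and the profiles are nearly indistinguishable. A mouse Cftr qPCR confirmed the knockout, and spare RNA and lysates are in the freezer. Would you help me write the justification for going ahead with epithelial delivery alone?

These panels can't justify dropping macrophages. In that strain, the human transgene meant to correct the intestine is also expressed in marrow macrophages, with RNA near normal mouse Cftr levels. Your cells probably already had the very message you are considering delivering, and a mouse-specific qPCR would miss it. Extra replicates or transgene-matched controls would still leave CFTR in both groups.

1. Start a repeat with different donors now, because the decision rests on it. Use Cftr-null, F508del or G551D mice without gut correction, against wild-type littermates. Should intestinal blockage rule those out, use LysM-Cre deletion, match the controls for Cre, and quantify deletion.

2. Test the frozen RNA, and later the new macrophages. After DNase treatment, run a mouse-specific assay within the disrupted region and an assay capable of detecting human CFTR. Your controls are wild-type macrophages, CFTR-expressing human epithelial cells, and reactions with reverse transcriptase omitted.

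3. Interpret the two results as a pair. With cross-species primers, amplification in a sample that is negative in the mouse assay implicates the transgene. Sequence it to exclude residual mouse message. If efficiencies are similar for the two species, abundance relative to wild type is 2^(−ΔΔCt), where ΔCt is CFTR Ct minus reference Ct, and ΔΔCt is mutant ΔCt minus wild-type ΔCt.

4. Probe the lysates with an antibody against both mouse and human CFTR, preferably including a transgene-free null. For point mutants, confirm loss of function instead, since RNA and protein may persist.

For now, the memo can say: "Our data come from macrophages lacking mouse Cftr but probably expressing human CFTR. The need for macrophage delivery remains open pending results in verified deficient cells." Avoid claiming that the transgene caused the normal profiles, because its expression is better established than its consequences. Epithelial development can continue in the meantime.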